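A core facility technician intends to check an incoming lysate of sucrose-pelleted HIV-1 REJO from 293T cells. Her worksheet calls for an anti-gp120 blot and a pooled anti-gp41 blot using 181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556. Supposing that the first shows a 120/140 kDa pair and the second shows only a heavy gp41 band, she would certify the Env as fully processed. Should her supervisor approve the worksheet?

The worksheet needs revising, because heavy free gp41 proves some processing without proving that it is complete. With 293T-derived REJO, that pool leaves both large bands unstained, but the gp41 antibody 2F5 gives a weak signal on the larger one. Uncleaved gp160 is the likely source of that signal. Have her incubate a sister membrane with 2F5 at 2 µg/ml and look for faint staining at 140 kDa. Approve the worksheet with that addition, and replace "fully processed" with "contains cleaved Env and probably some precursor."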